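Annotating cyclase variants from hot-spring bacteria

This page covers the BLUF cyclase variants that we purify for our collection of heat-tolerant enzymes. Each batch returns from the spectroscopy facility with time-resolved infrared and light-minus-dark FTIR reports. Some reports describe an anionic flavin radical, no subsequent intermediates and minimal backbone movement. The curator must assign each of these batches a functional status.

The customary label is "inactive," but flashes may miss low-yield activation, and subtraction hides protein already active in darkness. Nearly normal efficiency remains possible, though how often is unknown.

1. Look for a visible flavin red shift during sustained lighting, because even a small one hints at function.
2. Always measure product formation under continuous light across ATP concentrations, since this lets the signaling state accumulate.
3. Compare absolute dark rates with wild type to reveal possible pre-activation.
4. Assign status from those rates, because neither infrared report measures catalysis.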